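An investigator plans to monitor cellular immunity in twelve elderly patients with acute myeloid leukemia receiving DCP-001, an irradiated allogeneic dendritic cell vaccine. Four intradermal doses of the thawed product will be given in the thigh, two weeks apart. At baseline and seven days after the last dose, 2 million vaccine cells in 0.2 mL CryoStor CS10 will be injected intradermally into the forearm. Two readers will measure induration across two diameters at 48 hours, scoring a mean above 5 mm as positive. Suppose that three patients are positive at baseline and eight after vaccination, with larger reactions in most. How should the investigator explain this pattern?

Your comparison rests on the two skin tests differing only in the patient's immune state, so I would first ask whether the injection's own effects cancel. CS10 contains 10% DMSO, and 0.2 mL intradermally can cause stinging, redness and a wheal. Those effects mostly subside within hours, whereas you are measuring palpable induration at 48 hours. The medium, volume and site are also the same on both occasions. Irritation could contribute to a borderline baseline reading, but it would have to become substantially stronger to explain five additional positives and larger reactions in most patients. Vaccination in the thigh leaves no local damage in the forearm to do that.

Sensitization to the medium would not cancel, because patients receive it repeatedly between tests. However, DMSO and the salts and sugars are poor T-cell sensitizers, and reactions to dextran are uncommon and usually immediate. Delayed allergy in this many patients is unlikely, particularly beside a stimulus as strong as allogeneic dendritic cells. A CS10-only injection would document this, but the interpretation does not hinge on it.

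The more relevant limit is what the T cells recognize. These cells carry foreign HLA and other alloantigens alongside leukemia-associated antigens, and the skin test cannot separate the responses. Existing alloreactivity, possibly increased by transfusion or pregnancy, would readily explain the three baseline positives.

I would explain the pattern as vaccination inducing or boosting delayed-type hypersensitivity to the DCP-001 product, on a background of pre-existing reactivity in some patients. Report each patient's paired diameters along with the rise from three to eight of twelve. This supports a cellular immune response to the vaccine, probably in good part allogeneic. A claim of leukemia-specific immunity would need separate evidence, such as T-cell responses to WT1 or PRAME peptides or to autologous blasts.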